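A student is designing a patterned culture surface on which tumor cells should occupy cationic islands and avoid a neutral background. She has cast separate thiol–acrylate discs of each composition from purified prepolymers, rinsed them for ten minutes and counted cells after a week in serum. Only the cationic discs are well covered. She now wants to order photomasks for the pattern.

The cured discs received only a ten-minute rinse.

**Why does that threaten her design?** Leftover material probably can suppress colonization, with strong charge masking the effect. Her background might accept cells once it is clean.

**What should she do before ordering?** She should dialyze finished discs of both compositions against water for several days, seed them alongside rinsed discs disinfected identically, and compare cationic-to-neutral density ratios. Evidence across cell types is thin, so she must test hers.

**Which outcome would force a redesign?** If neutral counts rise until the ratio nears one, charge alone won't confine her cells.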